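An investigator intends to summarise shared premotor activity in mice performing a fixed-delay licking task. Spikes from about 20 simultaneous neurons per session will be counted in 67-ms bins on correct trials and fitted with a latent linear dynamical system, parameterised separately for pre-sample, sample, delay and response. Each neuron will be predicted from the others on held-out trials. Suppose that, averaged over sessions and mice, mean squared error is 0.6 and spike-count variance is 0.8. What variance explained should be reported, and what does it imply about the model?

Variance explained is one minus the ratio of prediction error to variance, so 1 − 0.6/0.8 = 0.25. Because each neuron is predicted from the others on held-out trials, this reflects shared structure that generalises. Counts in 67-ms bins contain considerable independent spiking noise, which other neurons cannot predict, so even an excellent model would fall well short of 100%.

Could switching parameters only at task boundaries miss important transitions? That would matter most if large changes occurred at unpredictable times. Here the delay is fixed and only correct trials are used, so the main changes should align with the cues and response. The latent state also evolves continuously within each epoch and follows the observed neurons. Any remaining mismatch is already counted in the held-out error and cannot inflate the score.

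The investigator should report 25% cross-validated variance explained, calculated from the averaged error and variance. The model provides a useful summary of shared premotor activity, predicting a quarter of single-trial spike-count variance from the rest of the population.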